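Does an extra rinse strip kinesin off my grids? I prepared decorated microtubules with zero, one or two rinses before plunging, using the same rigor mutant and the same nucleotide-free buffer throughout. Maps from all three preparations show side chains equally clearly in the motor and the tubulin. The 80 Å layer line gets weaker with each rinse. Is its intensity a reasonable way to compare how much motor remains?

Use the layer line, and read the decline as loss of motor. A weak line can mislead when heads stay attached but become mobile, whereas your clear motor side chains indicate rigid binding in all three preparations. Sum power spectra from equal numbers of segments with comparable defocus and protofilament number, then subtract background and integrate the line. Since intensity goes roughly as occupancy squared, the fraction retained is about √(I_rinsed/I_unrinsed). Resample the micrographs to get error bars, and omit the rinses if they cost more coverage than you can spare.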